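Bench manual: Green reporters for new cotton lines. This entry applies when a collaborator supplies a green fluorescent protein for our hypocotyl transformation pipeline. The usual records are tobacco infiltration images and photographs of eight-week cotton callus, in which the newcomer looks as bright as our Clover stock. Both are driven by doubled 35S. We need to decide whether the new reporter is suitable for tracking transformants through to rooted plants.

Green proteins that match in cotton callus can differ sharply once embryos form. With an identical vector and promoter, G3GFP fades while Clover and sfGFP hold their brightness, so early images cannot justify approval.

1. Regenerate the newcomer beside Clover in the same backbone. Include several independent lines of each, so that one poor insertion cannot decide the outcome.
2. Record callus, stage-matched embryos at about four months, and regenerated organs with constant settings. Choose young leaves, because old ones can look dim despite abundant protein.
3. At each stage, subtract empty-vector background and calculate newcomer brightness divided by Clover brightness. This separates variant behavior from changes affecting both.
4. Suspect the newcomer if this value falls across lines after differentiation. Bright Clover embryos show that doubled 35S is active there. Investigate the promoter or tissue when both decline.
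5. Run PCR and a western blot on faint samples, since dimness alone proves neither escape from selection nor silencing.
6. Approve reporters that stay visible, then confirm that fluorescence segregates with the transgene in progeny. Recheck in new cultivars, as the known ranking comes from just one.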